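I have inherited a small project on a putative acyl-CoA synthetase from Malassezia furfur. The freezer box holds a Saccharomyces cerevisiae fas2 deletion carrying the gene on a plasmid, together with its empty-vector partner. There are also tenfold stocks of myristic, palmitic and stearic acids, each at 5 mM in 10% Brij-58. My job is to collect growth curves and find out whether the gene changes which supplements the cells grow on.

The name Malassezia makes me pause over those stocks. Lipid-starved M. furfur and M. pachydermatis fail to grow when fatty acids are supplied in Brij-58, and for them I would use 1% Tergitol NP-40. Here, though, only the gene comes from Malassezia. The cells being fed are Saccharomyces synthase mutants, which grow well with Brij as the carrier. I will use the stocks I was given.

First, I will grow three independent transformants of each strain at 30°C in selective medium with their usual fatty acid supplement. That maintains the plasmids and gives me healthy cells.

Second, I will warm the stocks until they dissolve and prepare the plate before harvesting. Each well gets 120 µl of selective medium and 15 µl of stock. Adding 15 µl of cells will bring that to 0.5 mM acid and 1% Brij.

Third, I will lay out the controls. Each strain needs detergent-only wells to show how far residual lipid takes it, and wells with its usual supplement to show that the inoculum is alive. Each acid also needs a blank without cells.

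Fourth, I will wash the cultures briefly, match their densities and inoculate immediately. I must not leave them starving, as about eight hours without fatty acid can kill almost all of these mutants.

Fifth, I will shake the plate at 30°C and collect hourly OD600 readings until the curves level off. After subtracting the blanks, I will check the palmitic and stearic wells microscopically, since those acids can form particles that scatter light.

Finally, I will compare growth rate and yield between the gene-bearing and empty-vector strains on each acid. I expect the empty-vector strain to favor myristic acid. A difference that holds across transformants can be reported as an effect of the gene in this host.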